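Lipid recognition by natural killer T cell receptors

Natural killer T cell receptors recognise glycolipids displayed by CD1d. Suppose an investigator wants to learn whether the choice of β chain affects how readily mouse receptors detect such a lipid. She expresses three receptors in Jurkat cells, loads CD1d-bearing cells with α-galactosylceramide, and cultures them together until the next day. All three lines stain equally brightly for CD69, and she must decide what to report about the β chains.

She should withhold judgement until she has measured CD69 at roughly 4 hours. This marker accumulates to a limit, so a long incubation gives inefficient receptors time to draw level. Receptors an order of magnitude apart in early sensitivity may then stain alike. She should titrate the lipid, harvest every line early, and compare the doses that give equal staining. The best hour is not established for every system, so a short time course should verify that her brightest line has begun responding but has not yet levelled off.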